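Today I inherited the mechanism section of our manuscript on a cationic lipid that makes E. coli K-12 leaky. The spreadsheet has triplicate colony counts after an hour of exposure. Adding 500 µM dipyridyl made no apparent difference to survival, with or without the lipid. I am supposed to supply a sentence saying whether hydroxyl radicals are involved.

I cannot write "uninvolved" yet. An otherwise benign dose of dipyridyl can worsen radical signal, DNA breaks and killing once a membrane-active compound is present. That is not universal, so I must check our lipid.

I will stain lipid-treated cells with hydroxyphenyl fluorescein, with and without chelator, keeping unstained controls. Only a demonstrated drop makes the missing rescue meaningful. I will also count survivors of lipid alone under anaerobic conditions to see whether killing needs oxygen. Until then, my sentence says that suppression was unverified and radical involvement remains open.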